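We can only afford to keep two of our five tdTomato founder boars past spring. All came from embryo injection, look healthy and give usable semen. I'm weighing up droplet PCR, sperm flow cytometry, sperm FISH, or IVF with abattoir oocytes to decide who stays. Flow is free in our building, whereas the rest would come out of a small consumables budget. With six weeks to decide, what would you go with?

I'd spend the money on droplet PCR of sperm DNA. Injected founders are often mosaic, and flow can mislead because developing sperm share protein through cytoplasmic bridges. Noncarriers can glow, while carriers may be dark if the promoter is silent.

Take two ejaculates per boar a week apart, remove somatic cells on a density gradient, and lyse with proteinase K and about 40 mM DTT. Run duplicate wells with 20 to 50 ng of restriction-digested DNA against a single-copy autosomal reference, including wild-type and water controls. For a known insertion site, use a junction assay, whose ratio to the reference gives the carrier fraction directly.

With random integration, a few sperm carrying many copies can look like many carriers. In that case, put the money into FISH, provided your probe reliably detects the insert, because it counts carriers individually. Run the free flow as supporting evidence, but don't cull on it.

Aim for a ranking by week three. If it's close, use IVF on the contenders only, genotyping 30 to 50 embryos each and bearing in mind that polyspermy can inflate the rate. Keep the two best transmitters with good tissue expression, and freeze semen from all five, checking a thawed straw before anyone leaves.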